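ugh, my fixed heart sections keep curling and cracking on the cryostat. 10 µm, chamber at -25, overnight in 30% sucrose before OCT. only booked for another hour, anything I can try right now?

Your block is most likely too cold. Set the chamber and specimen head to about -18 to -20°C and give it ten minutes. To test this straight away, hold a gloved thumb on the block face for three to five seconds, discard the first section and cut a few more. If those are better, temperature is your problem.

While it warms, move to a fresh stretch of blade, tighten the blade and chuck clamps, and clean the anti-roll plate. Set its edge parallel to the blade and just beyond it. Then cut at 14 to 16 µm, if your staining allows, with one slow, even stroke. If sections still curl, catch the leading OCT edge with a cold brush, stop just before the end so the section stays anchored, flatten it, and pick it up on a room-temperature charged slide. If they start wrinkling or sticking, go two degrees colder.

If the OCT cuts cleanly but the tissue still crumbles after twenty minutes, suspect incomplete cryoprotection or freezing damage. Collect a few at 20 µm, cover the face with OCT and save the block at -80°C.

For the next hearts, leave them in sucrose until they sink, then give them an hour in equal parts OCT and 30% sucrose. Fill the ventricles with OCT before freezing, since unsupported walls tear easily.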